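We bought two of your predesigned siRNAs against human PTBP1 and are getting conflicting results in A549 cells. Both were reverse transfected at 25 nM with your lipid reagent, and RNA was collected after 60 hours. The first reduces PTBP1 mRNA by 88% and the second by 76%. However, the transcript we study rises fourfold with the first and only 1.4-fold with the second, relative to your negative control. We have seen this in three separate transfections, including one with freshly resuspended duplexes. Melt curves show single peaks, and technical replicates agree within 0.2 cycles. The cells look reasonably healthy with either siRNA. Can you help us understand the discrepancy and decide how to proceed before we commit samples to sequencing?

The likeliest explanation is an off-target effect of the first siRNA, although your transcript may respond only to deeper knockdown, since the second leaves twice as much PTBP1 mRNA. We would hold the sequencing for these checks:

1. Titrate both at 1, 5 and 25 nM, and plot your transcript against remaining PTBP1 protein at 72 hours. A shared curve supports a depletion threshold, while separate curves suggest off-targeting.
2. Blot for PTBP2, whose rise indicates functional PTBP1 loss.
3. Test two more siRNAs, adding primers in constitutive exons because PTBP1 alters splicing.

If another equally potent siRNA reproduces the rise, sequence with both at their lowest effective doses. If results remain ambiguous, try rescue with siRNA-resistant PTBP1, which should reverse a real effect.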